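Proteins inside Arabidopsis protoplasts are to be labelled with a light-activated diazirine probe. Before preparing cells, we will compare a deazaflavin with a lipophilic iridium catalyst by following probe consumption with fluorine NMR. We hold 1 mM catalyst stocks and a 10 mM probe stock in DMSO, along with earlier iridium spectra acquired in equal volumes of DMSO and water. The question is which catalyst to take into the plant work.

Dilute 10 µL each of the probe and deazaflavin stocks into 980 µL of phosphate-buffered saline, pH 7.4, adding no further DMSO. Copying the earlier solvent would handicap deazaflavin, which shortens its own life under illumination by turning DMSO into dimethyl sulfone. The 2% carryover is acceptable, but higher levels are poorly characterised and would need a side-by-side check.

Prepare iridium at equal concentrations in its original solvent and, if it dissolves, in buffer. Purge sealed samples with argon for 10 minutes and illuminate at 450 nm for 1, 2, 5 and 15 minutes. Spike with 100 µM 4-(trifluoromethyl)benzoic acid. From the probe-to-standard integral ratio R and its dark value R₀, obtain percentage conversion as 100 × (1 − R/R₀). Where consumption halts, inspect the catalyst's absorption spectrum for losses.

Prioritise the buffer data, then verify protein labelling in air. Finally, measure protoplast viability with each catalyst and repeat the assay with 10 mM glutathione, which may cost deazaflavin about half its conversion.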